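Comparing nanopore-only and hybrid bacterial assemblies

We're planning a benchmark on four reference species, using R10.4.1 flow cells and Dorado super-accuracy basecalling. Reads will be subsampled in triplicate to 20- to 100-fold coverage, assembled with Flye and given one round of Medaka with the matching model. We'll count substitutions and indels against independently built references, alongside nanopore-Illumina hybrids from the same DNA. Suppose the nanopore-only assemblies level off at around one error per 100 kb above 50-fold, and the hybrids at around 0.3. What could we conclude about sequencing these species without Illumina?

I'll put those rates on a genome scale first. One error per 100 kb is Q50, or about 50 errors in a 5 Mb genome, while 0.3 is about Q55, or 15 errors.

Could the plateau just reflect mistakes in the references? They were built independently, and their errors should count against both methods about equally. They might explain part of the hybrid floor, but hardly the extra 0.7 per 100 kb. Could overlapping subsamples create the plateau? Shared reads make triplicates look more consistent, but 100-fold still supplies twice the evidence of 50-fold, so random errors should keep falling. A flat curve points to systematic errors, probably at homopolymers or modified bases.

I would conclude that, for these strains and this pipeline, nanopore alone gives about 99.999% consensus accuracy at 50-fold, with little gained from more depth. That supports dropping Illumina for identification, genome structure, resistance gene detection and most routine typing. Hybrids remain about threefold more accurate as measured, which matters when a handful of variants decides a transmission link or a single apparent frameshift changes the interpretation.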